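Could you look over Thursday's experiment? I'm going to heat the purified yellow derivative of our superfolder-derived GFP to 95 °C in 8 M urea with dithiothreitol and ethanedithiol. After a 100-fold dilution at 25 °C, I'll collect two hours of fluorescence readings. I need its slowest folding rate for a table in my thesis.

Add one tube containing 5 µM protein and 5 mM dithionite, heated identically, and dilute both samples into aerated buffer. Dithionite reduces the chromophore, so a single-exponential fit to that tube's recovery gives the rate of maturation, the chemistry producing fluorescence.

This matters because a superfolder-derived GFP and its yellow derivative, refolded your way, regain about 10–20% of their recovered signal at that rate, which masquerades as slow folding. If your slowest phase matches the dithionite rate and is clearly separate from the others, tabulate it as probable maturation and quote the next phase as your slowest folding rate.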